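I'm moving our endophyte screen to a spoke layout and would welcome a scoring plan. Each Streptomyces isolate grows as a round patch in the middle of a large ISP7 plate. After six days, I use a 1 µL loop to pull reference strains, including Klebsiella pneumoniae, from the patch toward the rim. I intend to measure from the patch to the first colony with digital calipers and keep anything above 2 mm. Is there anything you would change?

The biggest change is to score each spoke all the way to the rim. Klebsiella on ISP7 can grow close to an active Streptomyces while being suppressed farther out, and your cutoff would reject that isolate. The limited evidence comes from perpendicular streaks, but your spokes also sample increasing distances from a producer.

1. Replace the loop with a swab and a 0.5 McFarland suspension. Otherwise, an empty outer stretch could simply mean you ran out of cells. Keep spokes well separated and mark their ends.
2. Lay out identical spokes on replicate, equally aged ISP7 plates with no patch. Require uniform growth, and use their variation to judge thinning.
3. Take caliper readings from the patch edge to both boundaries of every sparse or empty stretch. Subtract inner from outer, summing sparse and empty lengths separately.
4. Retain isolates whose spokes grow better near the center, and repeat with fresh inoculum swabbed from the rim inward. Genuine suppression should reappear at about the same radius.

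Count an isolate as inactive in this setup only if every spoke resembles its control along its entire length.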